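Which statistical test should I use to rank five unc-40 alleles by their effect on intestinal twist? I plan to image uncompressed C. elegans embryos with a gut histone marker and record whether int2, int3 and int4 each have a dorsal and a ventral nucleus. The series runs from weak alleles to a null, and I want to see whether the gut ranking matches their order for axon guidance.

Change the measurement before choosing a test. Rings that rotate defectively in unc-40 embryos can still show dorsal and ventral nuclei, so even your null could look mild. This discrepancy hasn't been quantified, and you can't assume it is equal across alleles. Judged by cell outlines, expect about four in five wild-type embryos to complete all three rotations, against almost none for a strong mutant.

Label membranes and take one high-resolution confocal stack per uncompressed embryo, matching stages within 393–441 minutes and allowing for twitching from about 409. Make transverse projections. A ring passes when its originally right cell is roughly centred beneath the dorsal midline and its left cell above the ventral midline. Confirm that most wild-type embryos pass for all three rings.

Also follow cells from before rotation by low-intensity time-lapse. When mutant int2 turns fully, it usually goes counterclockwise from the front, opposite to wild type, and a yes-or-no score hides that.

Then compare alleles by Fisher's exact test, counting each embryo once. Rank them on the boundary scores, and report reversals separately.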